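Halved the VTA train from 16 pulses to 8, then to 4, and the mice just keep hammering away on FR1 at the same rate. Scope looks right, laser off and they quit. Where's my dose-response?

It's probably hidden under the FR1 ceiling. When the lever re-arms immediately, even four pulses in VTA can keep a mouse pressing about as fast as it can. Quitting with the laser off suggests the stimulation is doing its job.

Try a 1 second lockout timed from the end of each train. Stimulation seems to invigorate pressing only briefly, and longer trains carry it across the gap better. A lockout that merely covers the longest train may leave the ceiling intact, while 3 seconds or more can suppress pressing for every train. Tolerance for waiting differs between setups, so pilot it.

Run one pulse count per session, shuffling the order across mice and holding power, frequency and pulse width constant. Use ten minute blocks with lockouts of 0, 1, 3, 10 and again 0 seconds, the last to catch fatigue. Start each with a few free sample trains and score presses in the last five minutes to limit carryover. Drop any cue, since it can support pressing itself. Log presses during trains and lockouts separately, to check that longer trains aren't winning only on presses made during stimulation. If everything stays high at 1 second, lengthen the wait slightly, and if everything collapses, shorten it.

You can also confirm the ceiling on your current schedule with 16, 4, 2, 1 and 0 pulses, keeping everything else the same. If they keep hammering through the zero blocks, they aren't tracking the changes quickly enough, so lengthen the blocks or run one pulse count per day.

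Another way to separate 4, 8 and 16 is to make them cost more. I'd pilot FR5, then FR10 if needed, with about three sessions per condition, backing off if even 16 pulses fails. Mice can quit at ratios they'd manage easily for food. Progressive ratio gives a single measure of effort per mouse, though with the same risk and only one dose per session. Or lower the power until 8 pulses supports about half the maximal rate, remembering that this also recruits fewer neurons.

If rates still stay flat, offer 4 versus 16 pulses on two levers, then swap sides. Choice often reveals a preference between rewards that support identical rates on their own.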